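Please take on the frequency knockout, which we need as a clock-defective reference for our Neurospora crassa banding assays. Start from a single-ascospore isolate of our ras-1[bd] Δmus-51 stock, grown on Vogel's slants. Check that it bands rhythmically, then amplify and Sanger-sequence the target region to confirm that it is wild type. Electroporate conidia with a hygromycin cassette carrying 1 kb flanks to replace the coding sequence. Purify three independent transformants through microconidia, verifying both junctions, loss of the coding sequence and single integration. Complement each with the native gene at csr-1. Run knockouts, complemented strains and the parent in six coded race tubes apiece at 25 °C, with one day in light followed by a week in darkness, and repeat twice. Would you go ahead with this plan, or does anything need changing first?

The first thing to size up is whether the race tubes will last the run. A ras-1[bd] strain advances roughly 3 to 4 cm a day at 25 °C, so eight days uses about 24 to 32 cm. That fits a usual tube of around 40 cm, and the front keeps reaching fresh medium, so starvation should not mimic a lost rhythm. With a period near 22 hours, a week in darkness gives about seven cycles, which is ample to distinguish sustained banding from its absence. Accumulating carbon dioxide can suppress conidiation, but the bd allele largely overcomes this, and the parent would reveal any trouble.

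Residual wild-type nuclei could matter more. Macroconidia typically carry a few nuclei, so primary transformants are often heterokaryons, and a surviving frq copy could restore rhythmicity. Microconidia are mostly uninucleate, however, and your test for loss of the coding sequence would catch a mixed isolate. Flanks of 1 kb are sufficient when end joining is disabled, and the junction and copy number checks cover stray integrations.

Complementation does not run short of markers, because disrupting csr-1 confers cyclosporin resistance and needs no second round of hygromycin selection. Rescue depends on properly regulated frq expression, which the native gene with its own control sequences should provide. Comparing its period with the parent's will show whether the new location matters.

Finally, frq-null strains can produce irregular bands on some media, often after several days. These lack the stable period and light-set phase of the normal clock, so they should be distinguishable beside the parent and complemented strains, which a day of light followed by darkness will synchronise. Occasional bands would therefore not disqualify the reference.

I would go ahead as planned. I am fairly confident that the risk of a misleading reference strain is low, because the growth distance fits the assay and your existing checks cover the plausible genetic failures.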